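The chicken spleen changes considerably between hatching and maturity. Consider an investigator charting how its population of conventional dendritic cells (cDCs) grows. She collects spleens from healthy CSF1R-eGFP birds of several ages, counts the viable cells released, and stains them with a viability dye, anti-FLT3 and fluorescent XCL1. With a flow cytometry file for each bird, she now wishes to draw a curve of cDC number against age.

A transgenic reporter can be silent in a cell that makes the corresponding protein. In young CSF1R-eGFP chickens, about one splenic cDC in five shows little or no eGFP, although it carries as much surface CSF1R as the others. Selecting green cells first would therefore lower the curve, and could distort its shape if that share changes with age.

Identity should come from surface staining. Take a broad leukocyte scatter gate, then singlets, then live cells, since dead cells bind XCL1 nonspecifically. Display all of them as FLT3 against XCL1 binding, which detects XCR1. Enclose the FLT3-high XCR1-positive cluster, placing the XCR1 boundary with a fluorescence-minus-one control and the FLT3 boundary at the bright cluster's lower edge. Then calculate:

cDC number = (cluster events ÷ live singlet events) × viable cells recovered.

Only now examine eGFP, as a property of cells already counted. Reporter-negative cDCs also occur in older birds, but the one-in-five estimate rests on limited evidence from one line. Measure the share in every bird instead of applying a standard correction.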